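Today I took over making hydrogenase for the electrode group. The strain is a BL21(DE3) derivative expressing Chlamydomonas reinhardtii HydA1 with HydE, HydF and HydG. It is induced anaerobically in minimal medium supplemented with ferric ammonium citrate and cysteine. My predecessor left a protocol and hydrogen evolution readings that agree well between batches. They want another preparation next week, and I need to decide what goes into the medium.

The usual approach is to reuse the inherited recipe, and its weakness is that a metal dose may not suit the system at hand. That matters when BL21 makes a [NiFe]-hydrogenase with HypA and HypB in minimal medium. Nickel uptake is poor, labs disagree about the best dose, and I would have to check concentrations from 1 to at least 100 µM myself.

But HydA1 is an [FeFe]-hydrogenase. Its active site contains no nickel, and HydE, HydF and HydG need none to assemble it. Poor nickel import cannot limit this enzyme, so a nickel series would only use up cultures.

I'll follow the existing protocol. The iron and cysteine stay, since they supply cluster assembly. I'll induce anaerobically and keep oxygen out during harvest and purification, because it destroys the active site. Then I'll measure hydrogen evolution with dithionite-reduced methyl viologen, subtract an enzyme-free blank, and divide by the protein mass. If the result falls within my predecessor's range, the batch can go to the electrode group.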